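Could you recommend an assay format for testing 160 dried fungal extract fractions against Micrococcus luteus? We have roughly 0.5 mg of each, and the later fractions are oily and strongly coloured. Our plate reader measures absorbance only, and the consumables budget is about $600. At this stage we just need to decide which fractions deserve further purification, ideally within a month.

I would spot the fractions directly onto agar seeded with M. luteus. This uses little material, and clear zones remain readable where pigment and oil would distort absorbance. Consumables should fit comfortably within $600.

- Dissolve each fraction in 50 µL methanol, giving about 10 mg/mL.
- Swab Mueller-Hinton plates with a 0.5 McFarland suspension and let the surface dry.
- Apply 5 µL spots (50 µg), about twelve per plate, including methanol alone, and add a chloramphenicol disc. Duplicates need roughly 32 plates and a fifth of your material.
- Let the spots dry, incubate at 30 °C for 24 to 48 hours, then measure and photograph the clearing.

If a spot runs, load it onto a paper disc and dry that before placing it. Count clearing directly beneath an oily spot as a provisional hit, since hydrophobic compounds barely diffuse.

Screen in week one, then retest hits in twofold dilutions. Prioritise those active at the lowest dose, especially when neighbouring fractions agree. Check oily hits by LC-MS if available, because common fatty acids often inhibit Micrococcus.

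Broth microdilution is better for ranking the shortlist, using cell-free blanks for each fraction and subculturing wells too dark to read. For oily or complex hits, TLC bioautography with an agar overlay and MTT staining is more useful, as it shows which band to purify.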